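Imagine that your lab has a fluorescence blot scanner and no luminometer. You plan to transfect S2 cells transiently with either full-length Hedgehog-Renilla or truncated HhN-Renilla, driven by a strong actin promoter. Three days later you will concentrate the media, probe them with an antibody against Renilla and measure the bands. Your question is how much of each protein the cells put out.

Most of you would use standard medium and spend your effort on the blot. But think about what the full-length protein has to do. It cuts itself, using cholesterol as a reactant, and that cholesterol stays attached as its membrane anchor. When S2 cells overexpress this fusion in standard medium, there isn't enough cholesterol to keep up. Add cholesterol concentrate and you get more cleavage and more secreted protein. Add it to HhN, which skips the cut, and secretion doesn't go up.

So the relative strength of your two bands depends on what you fed the cells. That is settled in the dish, whichever instrument you use afterward.

Now, when should the supplement go in? An actin promoter is always on, so you have no induction step to wait for. Make up complete medium with four microliters of 250× concentrate per milliliter. Put both sets of cells in it as expression begins, use it for any medium change, and keep them at that same dose until you collect on day three.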